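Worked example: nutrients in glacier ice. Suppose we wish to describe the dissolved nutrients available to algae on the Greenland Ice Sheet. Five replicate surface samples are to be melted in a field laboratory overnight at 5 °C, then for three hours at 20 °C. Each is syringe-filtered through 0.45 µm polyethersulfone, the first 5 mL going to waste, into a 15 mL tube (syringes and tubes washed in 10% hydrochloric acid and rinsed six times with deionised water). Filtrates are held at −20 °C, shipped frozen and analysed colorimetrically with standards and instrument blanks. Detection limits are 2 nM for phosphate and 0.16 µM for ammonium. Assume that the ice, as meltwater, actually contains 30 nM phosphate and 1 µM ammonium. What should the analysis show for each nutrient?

Let's imagine that we get the wrong concentrations despite perfect standards and instrument blanks. The fault would probably lie in melting, filtering or storage, since those controls never pass through these steps.

We can size up contamination first. A full 15 mL tube holds about 14 ng of phosphorus and 210 ng of ammonium nitrogen from the ice. Those are small amounts, but handling would need to supply comparable quantities across five samples to account for the signal. Acid washing and six rinses remove most residues from the plasticware, and the discarded 5 mL flushes the most readily leached material from the filter. Ammonium is the more exposed, because ammonia can enter from laboratory air. As a rough estimate, careful handling in closed containers might add a few nanomolar phosphate and up to a few tenths of a micromolar ammonium. That would bias the readings without creating them. Deionised water carried through the whole procedure would measure this contribution.

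Working further back, we reach the melt, when algae and dust can still take up or release nutrients. Even a procedural blank would miss that. Halving our values would require removing 15 nM phosphate or 0.5 µM ammonium. The water stays near 0 °C while ice remains, however, and the warm step is brief, so we expect modest changes in lightly colonised ice. A visibly dark bloom could shift phosphate appreciably and would merit comparison with meltwater filtered as it forms, but we haven't been given such a loading. Filtration and freezing then limit further change.

We should therefore detect both nutrients, with phosphate at roughly 30 nM, fifteen times its detection limit, and ammonium at roughly 1 µM, about six times its limit. Ammonium will probably be the less precise measurement and may read slightly high.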